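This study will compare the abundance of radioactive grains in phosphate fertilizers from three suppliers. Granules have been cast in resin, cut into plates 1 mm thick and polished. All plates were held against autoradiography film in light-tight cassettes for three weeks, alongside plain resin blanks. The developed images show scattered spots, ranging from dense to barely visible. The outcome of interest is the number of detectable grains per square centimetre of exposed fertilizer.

Rejecting pale spots as air pockets would understate the grain numbers here. Pockets mimic grains when sections thicker than about 100 µm sit in a high-voltage gas detector, where their counts tend to rise for hours and then plateau. These plates were exposed on film, with no applied field to cause discharges, so screening by time does not apply. We will therefore set one threshold from the blanks, count all spots exceeding it, divide by fertilizer area and compare suppliers, treating independently prepared plates as replicates.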